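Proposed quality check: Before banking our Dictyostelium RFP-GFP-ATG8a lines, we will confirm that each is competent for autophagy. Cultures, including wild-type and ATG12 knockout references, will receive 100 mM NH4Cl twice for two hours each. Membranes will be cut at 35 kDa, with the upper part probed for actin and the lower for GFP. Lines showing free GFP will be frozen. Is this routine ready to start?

Review: One might fear that lysosomes will destroy the product before it is seen, but the NH4Cl schedule slows digestion enough for it to accumulate. The weakness is a pass mark that requires more than competence, since such tests reject sound candidates. In plant roots, for unresolved reasons, a lipid can rise sharply without drawing its sensor to the membrane, making good lines look unproductive.

Here, a line must both remove ATG8a and sever GFP from RFP. Even wild type could fail and be thrown away.

In these conditions, the autophagy-dependent fragment can be undivided RFP-GFP, about 54 kDa, with no free GFP detectable. It would lie on the piece reserved for actin. Please leave the membrane whole, probe for GFP, and confirm the fragment with anti-RFP. Calculate its fraction of the combined 54 and 70 kDa anti-GFP signal, and bank lines that resemble wild type and clearly exceed the knockout.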